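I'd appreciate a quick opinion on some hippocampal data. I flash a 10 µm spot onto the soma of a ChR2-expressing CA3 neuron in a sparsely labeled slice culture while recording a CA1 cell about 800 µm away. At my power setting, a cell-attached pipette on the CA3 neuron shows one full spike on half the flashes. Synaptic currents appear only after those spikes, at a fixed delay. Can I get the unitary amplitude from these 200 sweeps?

Yes, you can. Threshold light is a concern when it falls on the terminal itself, where it may evoke undersized release. Labs disagree about that effect, so check for an amplitude plateau across energies if you ever target boutons.

Your light falls on a distant soma, and the terminals receive an ordinary propagated spike. Keep the sweeps containing a spike, align them to it, and average the successful currents. Report synaptic failures as a fraction of spikes, since flashes without a spike never tested the synapse. Your present power is fine.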